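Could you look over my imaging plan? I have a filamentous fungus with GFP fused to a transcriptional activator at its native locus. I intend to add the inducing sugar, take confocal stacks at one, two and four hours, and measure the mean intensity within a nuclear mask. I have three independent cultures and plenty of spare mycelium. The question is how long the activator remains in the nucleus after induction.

Use the spare mycelium for time-matched anti-GFP blots, because nuclei could glow with GFP that has lost its activator. Your fusion may be fine, but images cannot show that. Split the one-hour and four-hour harvests between your normal extraction and immediate lysis in hot SDS, since extraction can itself break a fusion, and run them together. If the SDS lanes are mostly full length at both times, read nuclear intensity as activator. If they show prominent fragments, report their full-length band as whole-cell abundance and call the images GFP signal.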